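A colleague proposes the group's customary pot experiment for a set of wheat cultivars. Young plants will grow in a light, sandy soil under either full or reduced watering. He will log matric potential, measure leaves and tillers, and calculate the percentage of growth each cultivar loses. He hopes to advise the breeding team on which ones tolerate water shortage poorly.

The natural first move is to flag whichever cultivars lose the most. That would be sufficient if he wanted only their overall response to this soil and watering regime. His advice names a cause, however. Potted loamy sand can offer about triple the resistance after moderate drying, and similar resistance holds back wheat even with generous water and nitrate. He could end up rejecting cultivars for a weakness they don't have.

I recommend adding spare pots with the same packing. After the plants have dried them to the target, he should compare root-zone resistance against wet pots with a 2 mm, 30° cone penetrometer. Uniformly low readings would remove the need for a hardening control. Higher dry readings would establish only that the soil hardens, and the relative roles of hardness, water and nitrate would still be open.

He should also even out nutrient delivery and drying rates. I would approve the plan with resistance reported beside matric potential and the conclusion reworded as sensitivity to soil drying.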